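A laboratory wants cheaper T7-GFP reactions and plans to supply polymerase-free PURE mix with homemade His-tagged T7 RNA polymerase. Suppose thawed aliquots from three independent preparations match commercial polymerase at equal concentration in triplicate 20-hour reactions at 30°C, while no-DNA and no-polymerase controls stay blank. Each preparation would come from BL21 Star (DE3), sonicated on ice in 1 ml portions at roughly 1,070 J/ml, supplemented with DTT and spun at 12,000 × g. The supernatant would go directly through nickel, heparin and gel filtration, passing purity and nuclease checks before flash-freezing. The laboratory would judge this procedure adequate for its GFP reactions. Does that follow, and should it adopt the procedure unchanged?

The claim here is a narrow one, that this procedure yields polymerase good enough for these GFP reactions, and the proposed test uses it in exactly that role. What matters is whether a match could appear without that being true.

Fluorescence could come from polymerase already contaminating the PURE mix, but then the no-polymerase control would light up. Fluorescent material in the preparation, or carried-over template, would show in the no-DNA control. Host polymerase is an implausible substitute, since it does not recognise a T7 promoter and would have to survive three columns and the purity check. One lucky batch cannot explain three independent preparations, and because the aliquots are tested after thawing, freezing damage is already included.

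The most credible alternative is that a 20-hour reaction reaches a plateau set by translation or energy supply, letting a somewhat less active polymerase catch up with the commercial one. That would undermine a claim of equal specific activity or equal initial rate. It does not undermine this one, because the laboratory would still obtain the same GFP yield at the concentration, temperature and duration it tested.

Had the homemade enzyme fallen short, I would have looked at heating or oxidation during sonication, debris left by the modest spin, or nucleases. The energy input is substantial, but the portions are kept on ice, DTT is added, and gel filtration separates out large aggregates. Any remaining damage might lower recovery, yet it would evidently leave enough activity in the final material. Nucleases are checked directly, and an inhibitor strong enough to matter would have spoiled the match. Nor is this a crude extract whose performance depends on many delicate host components surviving lysis, since PURE supplies the translation machinery. Tuning the sonication or adding a harder spin would therefore address no demonstrated fault.

Given the results you describe, the judgement follows, and the laboratory should adopt the procedure unchanged for its T7-GFP reactions.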